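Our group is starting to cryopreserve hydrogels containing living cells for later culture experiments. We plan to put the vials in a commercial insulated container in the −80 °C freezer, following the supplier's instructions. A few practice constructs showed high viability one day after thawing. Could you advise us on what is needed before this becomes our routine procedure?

Find out how fast your container actually cools, since nominally equivalent products can vary about threefold. Log a probe in a vial of freezing medium, with your intended load, over about four runs. Aim for roughly 30 minutes between −10 and −40 °C. If cooling is much faster, add insulation or switch containers, then retest. Keep that setup constant and follow thawed pilot constructs for four days beside unfrozen controls, measuring secretion, total cells and death. A one-day stain can pass cells that will later secrete poorly, stop dividing or die.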